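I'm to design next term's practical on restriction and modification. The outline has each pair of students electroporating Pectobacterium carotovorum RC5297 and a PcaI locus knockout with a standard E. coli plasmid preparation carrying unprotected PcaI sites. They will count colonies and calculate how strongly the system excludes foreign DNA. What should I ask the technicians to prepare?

I need a different mutant. Without the PcaI methyltransferase, this strain turns on the methylation-dependent nuclease PcaII, so students could mistake an exchange of barriers for weak restriction. With just the endonuclease genes removed, they can divide mutant by wild-type transformants per microgram.

The full knockout suits an extension exercise. Students can give it equal amounts of plasmid from itself, wild type and E. coli to uncover the second barrier, then compare methyltransferase restoration with empty vector.

I'll request those materials, and an endonuclease-only strain for the main measurement.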